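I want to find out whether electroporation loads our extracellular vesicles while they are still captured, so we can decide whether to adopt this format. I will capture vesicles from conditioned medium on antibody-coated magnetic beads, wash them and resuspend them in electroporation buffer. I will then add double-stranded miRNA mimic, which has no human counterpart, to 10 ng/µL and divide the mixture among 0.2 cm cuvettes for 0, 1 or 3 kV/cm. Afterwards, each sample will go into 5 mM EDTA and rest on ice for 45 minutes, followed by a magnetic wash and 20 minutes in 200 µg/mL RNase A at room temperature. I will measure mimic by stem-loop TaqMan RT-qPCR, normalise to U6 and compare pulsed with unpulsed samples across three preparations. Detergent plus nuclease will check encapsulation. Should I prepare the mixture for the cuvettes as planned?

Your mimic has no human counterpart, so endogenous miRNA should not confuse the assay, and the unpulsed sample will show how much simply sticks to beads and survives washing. Measuring that material does not remove it, though. It will be in the pulsed samples too, and the more there is, the closer their ratio to the unpulsed sample comes to one, even when vesicles take up cargo. Can the RNase be trusted to clear it? RNase A prefers single strands, so a duplex lying on a surface may well persist.

A small amount of experimental evidence, more than any calculation, shows this to be a serious risk. Enough mimic can remain on the beads to mask loading, and harsher cleanup does little good. Letting an unrelated RNA reach the beads first does help.

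Block them before adding mimic. Suspend the washed beads in about half your final buffer volume with 25 µg/mL poly(A) for 5 minutes at room temperature, then add the rest of the buffer and bring the mimic to 10 ng/µL. The carrier can stay in, as it does not disturb stem-loop TaqMan detection. Bead types may differ, so check that an unpulsed blocked sample retains less mimic than an unblocked one. Then judge the format from identically blocked samples at 0, 1 and 3 kV/cm, with your encapsulation test as planned.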